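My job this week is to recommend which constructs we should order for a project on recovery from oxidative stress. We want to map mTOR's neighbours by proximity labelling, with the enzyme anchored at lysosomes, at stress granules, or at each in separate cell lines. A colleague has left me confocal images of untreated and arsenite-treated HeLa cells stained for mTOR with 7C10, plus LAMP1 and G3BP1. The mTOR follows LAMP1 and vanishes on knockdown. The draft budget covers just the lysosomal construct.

Dropping the granule construct assumes that granules lack mTOR, and these images cannot establish that. They all rely on 7C10, which displays the lysosomal pool and can overlook the one in granules. Knockdown cannot uncover an overlooked pool. Before ordering, I need an antibody suited to each location.

1. I will get Santa Cruz sc-1549-R for granules and keep 7C10 for lysosomes. This choice matters most. Failing that supply, I will test antibodies against different mTOR epitopes for granule staining after arsenite.

2. I will serum-starve sister coverslips, give half of them 0.5 mM arsenite for one hour, and process everything with paraformaldehyde and Triton.

3. In each condition, one coverslip gets 7C10 with LAMP1 and another gets sc-1549-R with G3BP1. An anti-rabbit secondary would bind both mTOR antibodies, so they cannot share a coverslip. I will include both markers on each if their hosts permit.

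4. I will stain a further pair for Raptor. I expect it to leave lysosomes for granules even while 7C10 staining stays behind. That affects the project, since a lysosomal construct might be sampling mTOR that is no longer in intact mTORC1.

5. For each antibody separately, I will calculate enrichment as mean intensity in the marker mask divided by mean intensity in nearby cytoplasm. Lysosomes should gather beside the nucleus in most treated cells, with granules outside the cluster, so the markers must decide what each bright spot is. I cannot rank the sites by comparing the antibodies' brightness.

6. I will check both antibodies by mTOR knockdown. RagA and RagB depletion should also make the lysosomal staining diffuse.

Support for the antibody difference is only qualitative, and the granule signal could include cross-reaction. If granules show enrichment that depends on mTOR, I will recommend budgeting for both constructs.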